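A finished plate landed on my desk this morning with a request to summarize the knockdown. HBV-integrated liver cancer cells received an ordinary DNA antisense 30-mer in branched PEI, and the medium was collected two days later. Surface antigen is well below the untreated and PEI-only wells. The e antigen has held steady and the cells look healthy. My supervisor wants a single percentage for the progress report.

Dividing by untreated wells could make a useless oligo look about 55% effective. Branched PEI carrying almost any DNA this long may depress HBsAg that far, leaving HBeAg and cell health intact. PEI by itself would not show it.

I need a rerun including a non-targeting 30-mer complex, identical in strandedness, backbone, dose and PEI-to-DNA ratio. My percentage will be 100 × (1 − targeting/non-targeting), accompanied by both readings relative to untreated. I will cross-check with a different transfection reagent too. For today, the report will say that sequence-specific knockdown is undetermined.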